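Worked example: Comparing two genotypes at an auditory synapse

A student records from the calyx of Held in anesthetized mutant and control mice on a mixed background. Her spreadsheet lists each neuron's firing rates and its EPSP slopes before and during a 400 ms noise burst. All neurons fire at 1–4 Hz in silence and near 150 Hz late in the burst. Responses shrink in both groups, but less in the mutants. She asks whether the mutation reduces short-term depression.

Such data arise when spontaneous events supply the baseline against which sound-driven events are measured. When spontaneous firing is fast, as in 129S2 × C57BL/6J hybrids, that baseline is probably already depressed, and young C57BL/6J mice and cells below 20 Hz are preferable. Here every neuron lies far below that boundary, and the genotypes fire alike. The student should therefore divide late-burst slope by baseline slope and compare all cells, accounting for their animal of origin. A reliably higher mutant ratio indicates reduced depression, and no change of strain is needed.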